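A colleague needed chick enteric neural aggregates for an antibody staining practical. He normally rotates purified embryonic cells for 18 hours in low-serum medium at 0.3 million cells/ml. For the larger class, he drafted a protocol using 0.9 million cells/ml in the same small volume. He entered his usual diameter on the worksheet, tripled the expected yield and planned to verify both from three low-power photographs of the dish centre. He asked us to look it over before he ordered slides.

The diameter and yield both need revisiting. He should prepare for smaller aggregates and considerably more than three times as many. In quail, size is roughly stable between 0.17 and 0.5 million cells/ml but declines at higher densities, even though the aggregates limit their own growth. That evidence is narrow, covering only well-formed aggregates, and the rise in number is poorly quantified. For chick, it supplies a starting expectation that he should check as follows.

1. Pilot both densities from one cell pool, counted after recovery from sorting. Match volume, duration and speed. Longer culture, fast rotation and a greater share of neurons can each increase diameter.

2. Write down inclusion rules before looking, with a separate tally for small or loose clusters. Keeping only familiar-looking aggregates could make the batches seem identical.

3. Replace the low-power view with one that resolves the smallest aggregates in the dense batch, starting at 20× phase contrast. Divide a target of 50 or more aggregates by the dilute batch's count per field to obtain the number of photographs.

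4. To measure diameters, let the sample settle for five minutes, pipette the bottom 20 µl into a non-adhesive dish and centre the aggregates by swirling. Obtain yield by tiling a whole sample, since central fields exaggerate abundance.

5. Compare the yield with a cell balance. With negligible division and equal packing, the yield ratio is 3 × (dense fraction incorporated/dilute fraction incorporated) × mean(dilute diameter³)/mean(dense diameter³). At equal incorporation, even a hypothetical 10% loss of diameter would give about four times the yield.

6. Repeat on independent preparations. Smaller aggregates without a more than threefold yield should prompt a search for dead cells or cells left in suspension.

If the class needs specimens of the familiar size, the most useful change is also the easiest. He should keep his usual density and set up three times as many tubes.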